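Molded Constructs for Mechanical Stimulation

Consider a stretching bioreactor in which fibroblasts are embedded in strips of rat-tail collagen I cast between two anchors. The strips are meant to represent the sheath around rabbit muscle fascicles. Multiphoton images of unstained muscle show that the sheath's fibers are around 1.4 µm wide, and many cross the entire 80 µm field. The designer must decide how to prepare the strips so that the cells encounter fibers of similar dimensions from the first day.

Fibers that cross the whole field are at least as long as the field is wide, and at this thickness they are substantial bundles. Unmodified collagen gives a far finer network. Gelation at 4 °C is the traditional way to coarsen it, but is unlikely to reach this scale. Crowding with polyethylene glycol (PEG) can produce such bundles at 37 °C. Although crowding might seem likely to create more nuclei and hence smaller fibers, high occupancy makes them longer and thicker.

Polymer size is the decisive setting. At 100% fractional volume occupancy (FVO), choose 8 kDa. PEG of 35–300 kDa yields intermediate fibers, 1000 kDa yields short microfibers, and collagen without a crowder is finest. The greater viscosity of large polymers may explain their weaker effect.

1. Image a wider area of tissue to obtain a better target length.
2. Compute the final PEG concentration in mg/mL as FVO × M / (2.52 × R³), with FVO as a fraction, M in g/mol and hydrodynamic radius R in nm. Values of 1, 8000 and 2.5 give approximately 200 mg/mL. Since the radius is cubed, include lower and higher doses in a pilot.
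3. Prepare PEG in PBS at twice the final value.
4. Neutralize collagen to pH 7.5 at 2.25 mg/mL, add the cells, and combine 1:1 with the PEG. If the strips need more than the resulting 1.1 mg/mL, start at double the desired concentration and reassess the fibers.
5. Fill the molds and incubate for one hour at 37 °C.
6. Remove soluble PEG with two PBS washes, add medium, and check viability.
7. Image strips and tissue alike and apply identical ridge detection. If the bundles are oversized, increase PEG molecular weight while keeping FVO constant.

For fine-fibered comparison strips, use 400 Da PEG at matched osmotic pressure. Measure stiffness in both, because bundling can raise it severalfold and confound responses to stretch. The method has a narrow evidence base, which makes the pilot essential, and it should not be extended to low occupancy or other crowders. Tissue alignment and density must be assessed separately.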